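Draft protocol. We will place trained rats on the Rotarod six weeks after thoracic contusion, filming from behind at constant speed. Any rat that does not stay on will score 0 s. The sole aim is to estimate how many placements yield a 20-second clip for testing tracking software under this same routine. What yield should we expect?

Comments. Staying on takes cooperation as well as ability, and measures with such an added demand undercount the ability. After this injury, perhaps a third to a half of trained rats may not try, so their zeros would blur a comparison of recovery.

That error requires someone to read zero as incapacity. Here only footage matters, and an unwilling rat supplies no more of it than an incapable one. The yield could well be half or less, and the ordinary scoring will estimate it correctly.

1. Time every placement, keeping all zeros.
2. Divide runs lasting at least 20 seconds by total placements.
3. Use that fraction to schedule filming.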